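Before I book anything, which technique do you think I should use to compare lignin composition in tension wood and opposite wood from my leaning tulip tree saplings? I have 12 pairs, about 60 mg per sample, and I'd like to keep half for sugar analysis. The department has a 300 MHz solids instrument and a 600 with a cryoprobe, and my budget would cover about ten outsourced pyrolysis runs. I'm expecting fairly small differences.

I'd use gel-state HSQC of whole cell walls on the 600. It resolves syringyl and guaiacyl signals well, and 30 mg is workable with a cryoprobe. Overlap in CP/MAS would probably hide small differences, and ten pyrolysis runs cover only five pairs.

1. Extract the ground wood with water, 80% ethanol and acetone, dry it, and reserve the sugar half.
2. Ball mill the rest identically in small jars, with cooling breaks. Practise on spare wood to check recovery.
3. Swell 25 to 30 mg in the NMR tube with 0.5 mL of 4:1 DMSO-d6/pyridine-d5, sonicating until uniform.
4. Run an adiabatic HSQC with about a 1 s delay, allowing 4 to 6 hours each and keeping pairs together.
5. Calculate S/G as half the S2/6 integral, including oxidised S, divided by G2. These ratios are semiquantitative, so analyse the differences within trees.

Before booking all 24, run three separate preparations of one spare sample. Twelve pairs can detect a shift roughly equal to the standard deviation of the paired differences, so this shows whether method scatter alone would defeat you.

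If it would, try thioacidolysis, which needs only a few milligrams per replicate but sees only ether-linked units. Otherwise, spend the pyrolysis budget checking five pairs, saving 1 mg of each sample beforehand.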